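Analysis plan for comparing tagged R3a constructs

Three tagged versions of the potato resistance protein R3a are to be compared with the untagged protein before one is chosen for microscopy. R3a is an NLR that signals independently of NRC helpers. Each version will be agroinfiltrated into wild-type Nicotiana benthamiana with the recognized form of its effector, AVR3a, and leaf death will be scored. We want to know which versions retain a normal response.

The comparison will use the ordinary wild-type assay. Moving a Solanum receptor into this plant can cause trouble when it is an NRC-dependent sensor that activates the resident helpers without an effector. Rpi-amr5 and Rpc2 do so, and can be assayed in nrc2/3/4 plants with S. americanum NRC2 instead. R3a does not signal through NRCs, so replacing them would gain nothing.

1. Each tagged construct will be infiltrated with AVR3a and, in a neighboring spot, with empty vector. The second spot will show whether the tag has made the receptor active by itself.

2. Untagged R3a with AVR3a will be the positive control on every leaf. AVR3a alone and empty vector alone will show any damage from the effector or the infiltration.

3. All mixtures will have the same total Agrobacterium density. Positions will be rotated among leaves of similar age, and the experiment will be repeated with independent batches of plants.

4. Someone unaware of the treatments will score all spots on the same day after infiltration, using the laboratory's usual death scale. Leaves on which the positive control fails or the empty vector causes death will be excluded, and the exclusions will be reported.

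5. Each tagged version will be compared with untagged R3a on the same leaf. The plant will be the unit of replication, and we will report the distribution of paired score differences.

6. Protein accumulation will be checked by immunoblot in tissue without effector, to help distinguish poor expression from impaired function. A version that kills by itself or responds weakly will be set aside for redesign.

We will take forward the construct that leaves tissue healthy alone and most closely matches untagged R3a when AVR3a is present.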